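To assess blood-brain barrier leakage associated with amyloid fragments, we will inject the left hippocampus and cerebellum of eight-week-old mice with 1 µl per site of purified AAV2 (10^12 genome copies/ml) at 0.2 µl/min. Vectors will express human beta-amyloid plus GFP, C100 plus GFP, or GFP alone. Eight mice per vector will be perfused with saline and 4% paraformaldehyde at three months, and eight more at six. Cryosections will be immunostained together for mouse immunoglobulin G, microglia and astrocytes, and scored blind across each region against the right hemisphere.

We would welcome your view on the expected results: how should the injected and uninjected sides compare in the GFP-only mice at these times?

Consider what the tissue on the left goes through. The needle tears small vessels, and a microlitre arrives over five minutes. Plasma IgG enters immediately, microglia respond within minutes to hours, and astrocytes become reactive over days. The right side escapes this, so the injection itself could create an asymmetry. However, a small stab wound generally reseals within a few weeks, and the escaped IgG is cleared. To produce regional staining at your first time point, the leak would have to last several times longer than expected. A thin glial scar can persist, but it occupies little of either region.

The cells then live with the vector and GFP, which could provoke inflammation or toxicity. Your dose is about 10^9 genome copies per site, which is modest, and purified AAV2 mainly transduces neurons near the injection. Capsid exposure is transient. GFP expression continues, but sustained barrier damage would require considerably more toxicity than is likely at this dose. A few heavily expressing cells might suffer without changing a regional score.

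I would expect the two sides of your GFP-only mice to look essentially alike at both three and six months, with little or no parenchymal IgG and largely resting glia. You may see a narrow line of astrocytes and a few microglia along the track, similar or fainter at six months. Note that track separately when scoring. These mice should provide a sound baseline for attributing broader leakage or gliosis to beta-amyloid or C100.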